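It seems safe, in immunology, to measure one displayed protein fragment against all the surface molecules of the type that carries it. But rapidly destroying an abundant protein whose fragment binds tightly can increase that total too, probably by relieving a fragment shortage. The response then looks too small. A baseline, in other words, can be part of the response.

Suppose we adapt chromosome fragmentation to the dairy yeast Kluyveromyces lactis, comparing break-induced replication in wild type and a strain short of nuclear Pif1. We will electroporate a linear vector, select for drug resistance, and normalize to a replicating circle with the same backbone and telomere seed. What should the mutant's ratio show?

Again, the manipulation has a route to the bottom of the fraction, and any movement there pushes the answer the opposite way. Losing Pif1 corresponds to destroying the protein, and circle colonies to the surface total. This time, though, the reference might fall, making repair look deceptively healthy.

That direction comes from Saccharomyces cerevisiae, where such a circle, with nothing to repair, can yield no transformants in pif1-m2, probably because of the seed. For K. lactis we can only suspect it. So first transform both strains with equal amounts of the circle and a seed-free centromeric plasmid that replicates in this species and has the same marker. If the circle does relatively worse in the mutant, adopt the seed-free control for both strains, since ratios built on different plasmids aren't comparable.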